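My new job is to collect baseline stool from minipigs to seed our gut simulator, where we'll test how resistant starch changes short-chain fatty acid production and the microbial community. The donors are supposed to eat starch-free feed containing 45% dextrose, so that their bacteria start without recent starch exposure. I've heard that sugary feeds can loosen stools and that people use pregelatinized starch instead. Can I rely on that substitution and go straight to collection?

The usual approach is to feed the sugar diet and call whatever comes out the baseline, which risks seeding every vessel from a sick donor. Beagles on that much dextrose get diarrhea, eat less and lose weight. Their feces have a higher pH, a very different community and only about a third of the short-chain fatty acids found on corn foods. My best guess is that the illness drives those changes, although losing the corn's fiber and resistant starch could also do it. Whether my minipigs react that way is something I have to find out.

Pregelatinized starch is a sensible substitute, but I can't count on it to give healthy donors. It also means the feed is no longer starch-free, so I'll need to assay how much resistant starch remains.

I'll begin by recording stool score, fecal dry matter, intake and weight on the usual ration. Then a few pigs will get the dextrose feed for no more than two weeks. The canine target is 3.5–4 on a scale running from liquid at 1 to hard at 5, and I'll ask our veterinarian to adapt it. Repeated scores below the equivalent of 3, or falling intake and weight, mean stopping. If the feed passes, I'll keep it. If it fails, I'll let the pigs recover, make the substitution and repeat the whole check. Monitoring will continue through collection.

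Nor should I take a large starch effect for granted. In dogs, variants of one corn recipe with a fourfold range of resistant starch produce much the same fatty acid totals and microbiota. Different labs reach different answers, so I'll run several measured doses in the simulator and compare each with every other.

I'm booking the feeding pilot ahead of the simulator, and I'll seed the vessels only from donors doing well on their feed.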